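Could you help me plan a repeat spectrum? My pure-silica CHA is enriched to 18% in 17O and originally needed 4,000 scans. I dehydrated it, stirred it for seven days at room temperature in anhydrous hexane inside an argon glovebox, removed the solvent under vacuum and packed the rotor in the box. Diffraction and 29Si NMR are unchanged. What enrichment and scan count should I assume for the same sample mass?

A 17O signal comes from the labelled atoms in the rotor, so its intensity follows sample mass and enrichment. Stirring in liquid water can lower that enrichment by exchanging framework oxygen, even when the structure looks intact. Your dehydrated powder, however, met only anhydrous hexane under argon, which supplies no oxygen to exchange.

Go ahead with 18% and 4,000 scans. Use the same pulse, recycle delay and spinning rate as before, and normalise the intensity by dry mass. You should get about the same signal-to-noise, with no correction or recalibration for the soak.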